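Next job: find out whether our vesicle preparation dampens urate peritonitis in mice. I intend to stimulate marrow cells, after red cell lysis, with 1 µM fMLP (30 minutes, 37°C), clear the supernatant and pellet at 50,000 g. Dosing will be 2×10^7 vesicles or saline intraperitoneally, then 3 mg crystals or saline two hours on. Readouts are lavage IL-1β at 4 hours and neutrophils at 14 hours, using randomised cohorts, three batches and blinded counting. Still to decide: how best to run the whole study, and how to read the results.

I start with the fact that fMLP-induced shedding is mainly a method for purified human blood neutrophils, relying on mature cells with a sensitive receptor. Mouse marrow is mixed, and mouse Fpr1 responds less strongly to fMLP. Still, marrow holds plenty of functional neutrophils, and 1 µM is within their responsive range. Since I dose by vesicle count, weaker stimulation would chiefly cost yield.

Could these vesicles differ from those shed during real inflammation? They could, but I am asking whether this preparation works, and an effect would be real whatever its cellular source. The difference matters only if I claim a natural neutrophil mechanism.

I also wonder about residual fMLP recruiting cells. Washing the pellet once should dilute this soluble peptide roughly a thousandfold or more overall, leaving too little to matter.

I would therefore go ahead with all four combinations of vesicles or saline and crystals or saline, using separate cohorts at 4 and 14 hours and spreading the three batches across both. I would use washed vesicles, endotoxin-free crystals and a fixed lavage volume, measuring IL-1β in cell-free fluid and absolute Ly6G-positive neutrophil numbers. The key comparison is vesicles plus crystals against saline plus crystals, with vesicles alone revealing any irritation. If both readouts fall across batches, pretreatment with this preparation dampens urate peritonitis. A fall in only one supports a narrower effect, while no change despite a clear crystal response means no detectable protection at this dose and timing.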